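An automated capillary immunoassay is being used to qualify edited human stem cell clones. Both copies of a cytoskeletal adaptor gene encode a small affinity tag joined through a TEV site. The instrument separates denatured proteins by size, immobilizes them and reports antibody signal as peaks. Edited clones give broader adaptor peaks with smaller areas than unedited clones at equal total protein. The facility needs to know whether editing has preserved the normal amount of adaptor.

A molecule contributes to peak area only if it migrates into the measured window, is captured on the capillary wall and binds antibody. Call the overall yield of these steps e. For an amount N, the area in the linear range is eN, so

area ratio = amount ratio × yield ratio.

One measurement cannot determine both factors. On Western blots, even a small tag can smear a band and make normal abundance appear low. A capillary assay also depends on equal detection, which automation and wider integration windows cannot guarantee. Cutting off the tag should bring the yield ratio to about one while preserving the amount ratio.

To achieve this, select an antibody against the part of the adaptor that remains. Lyse independent edited and unedited clones without heat, SDS or cysteine-alkylating inhibitors. Divide every lysate between a TEV tube and a mock tube, and treat the tubes alike.

Begin with 1 µg of TEV per 50 µg of protein, at pH 8 with 1 mM DTT, for an hour at 30°C. Any uncut protein keeps its old yield, so extend the digest or add enzyme until tag signal leaves the adaptor and one peak appears near the unedited position.

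Now denature and load all four conditions in one run. Integrate whole peaks, including shoulders, and normalize to loading. For each treatment, calculate R = mean edited area / mean unedited area, with a confidence interval across clones. Verify that TEV does not change the unedited signal.

Judge the clones by the cleaved R. If it returns to about one, the shortfall lay in detection. If it remains low, there is probably less adaptor. The supporting evidence comes from one protein on conventional blots, so let your paired digests show whether the effect occurs here, and check by staining permeabilized cells for the native protein.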